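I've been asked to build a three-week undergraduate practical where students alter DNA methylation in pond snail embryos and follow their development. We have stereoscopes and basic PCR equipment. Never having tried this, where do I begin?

Begin with a breeding colony and a pilot comparing a few inhibitors, about two months before teaching. Lymnaea stagnalis is a good choice because its eggs are transparent and hatch in roughly two weeks at 20 to 25°C. Physa acuta is faster. Keep about 30 adults on lettuce in calcium-rich, dechlorinated water, and change the water to encourage laying.

Roll freshly laid capsules out of their jelly on damp paper and split each mass across treatments. Try 5-azacytidine and zebularine at 0, 1, 10 and 100 micromolar for 48 hours, renewed daily, with matched solvent and three wells of five to ten embryos each. These cytidine analogs can harm embryos with little or no demethylation, so also try the non-nucleoside inhibitor GSK-3484862 at around 5 micromolar. None is certain to work in pond snails, so send pilot DNA out for shallow enzymatic methyl sequencing, and choose a drug and dose that lowers methylation and that most survive. Azacytidine is a probable carcinogen and reproductive hazard, so staff should do all the dosing and rinsing.

Students can stage embryos in week one, score heartbeat, shell length and abnormalities blind in week two, and count hatchlings and run PCR in week three. For methylation, compare undigested, HpaII-digested and MspI-digested DNA by PCR across a gene body site that your pilot shows is methylated. CpG methylation blocks HpaII, so its loss weakens that band.

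This assay can miss modest changes, which may be all you get, so include control DNA of known methylation, and have students discuss whether defects could simply reflect toxicity. Keep pilot photographs and frozen DNA in case the snails stop laying.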